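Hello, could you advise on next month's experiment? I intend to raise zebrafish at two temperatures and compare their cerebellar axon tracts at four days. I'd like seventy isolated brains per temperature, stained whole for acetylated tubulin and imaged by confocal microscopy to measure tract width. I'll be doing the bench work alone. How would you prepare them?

You may be able to skip those 140 tedious dissections. Fix ten anesthetized spares overnight at 4°C in 2% trichloroacetic acid in PBST (PBS, 1% Triton X-100). Wash, then rock in 1 mg/mL collagenase in PBS for 10–20 minutes, washing in PBST as soon as breakup begins. Gentle swirling can then release intact brains. Count them, because yield is unestablished, and stain them beside a few conventionally fixed, hand-dissected siblings. If only dissection preserves the tracts, keep dissecting. If recovery and staining suffice, process both temperature groups this way.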